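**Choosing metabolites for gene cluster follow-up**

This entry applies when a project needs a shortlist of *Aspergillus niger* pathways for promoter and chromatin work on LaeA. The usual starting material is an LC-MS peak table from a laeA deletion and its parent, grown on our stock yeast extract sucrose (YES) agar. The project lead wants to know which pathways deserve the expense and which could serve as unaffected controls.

1. Hold off assigning targets or controls from the YES table. That medium bypasses the LaeA requirement for asperrubrol, atromentin and JBIR86, so good targets can pass for controls.
2. Regrow both strains on Czapek yeast autolysate (CYA) agar for seven days in darkness at 25 °C. CYA exposes the requirement while retaining most compounds.
3. Extract three plugs per plate with ethyl acetate, dichloromethane and methanol, dry, and redissolve in methanol. Equal sampling helps keep LC-MS areas comparable.
4. Shortlist compounds that fall, rise or newly appear, because losing LaeA can also increase production. Take candidate controls only from peaks present and unchanged on CYA, since absence from both strains tests nothing.
5. Confirm candidates in a complemented strain or second deletion to exclude unrelated mutations.
6. Measure pH, and repeat at controlled pH if it differs, because impaired acidification could explain a change.
7. Grow the follow-up cultures under the same conditions, since dependence established on one medium may vanish on another.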